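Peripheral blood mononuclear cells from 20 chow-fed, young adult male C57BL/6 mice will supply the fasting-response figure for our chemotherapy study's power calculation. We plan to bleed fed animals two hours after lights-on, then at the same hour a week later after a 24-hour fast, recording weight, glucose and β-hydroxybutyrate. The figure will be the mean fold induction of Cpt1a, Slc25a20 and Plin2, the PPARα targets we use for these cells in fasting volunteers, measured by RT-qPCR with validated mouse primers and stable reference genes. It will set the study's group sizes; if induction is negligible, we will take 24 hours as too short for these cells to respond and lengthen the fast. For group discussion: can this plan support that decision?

Two hours after lights-on, the mice should have recently fed, so I have a reasonable baseline. Matching the hour handles circadian variation, a week allows substantial recovery from a small bleed, and 20 pairs should give a usable mean and variance. The primers and reference genes are covered.

What does the fast do besides supply fatty acids to PPARα? In a mouse, 24 hours is severe. I expect depleted liver glycogen, marked ketosis and weight loss of roughly 10 to 15%, more like several days of human fasting. It also raises corticosterone and drives monocytes and lymphocytes out of the circulation, notably into bone marrow. So my second sample would contain whichever cells remain, potentially in quite different proportions.

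That matters because bulk RT-qPCR averages over those cells. Mouse mononuclear cells are already mostly lymphocytes, and losing monocytes, which are active in lipid handling, could lower the signal from these genes and mask induction within cells. Other shifts could inflate it. Stable reference genes cannot correct either effect, and the response in volunteers doesn't establish that mouse cells induce these targets at all.

Would weight, glucose and β-hydroxybutyrate rescue the interpretation? They would confirm the fast, but a flat result alongside ketosis could still mean changed composition or unresponsive markers. Lengthening the fast would not reliably fix either, and would add cell redistribution and welfare cost. Even a positive figure could size the study around a mixture of induction and cell loss.

I conclude that the plan can't support the decision as written. I would keep 24 hours and first measure the three genes in a sorted population, such as B cells, from fed and fasted mice, using that effect and its variance for group sizes. If induction is negligible despite ketosis, I would change the readout rather than lengthen the fast.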